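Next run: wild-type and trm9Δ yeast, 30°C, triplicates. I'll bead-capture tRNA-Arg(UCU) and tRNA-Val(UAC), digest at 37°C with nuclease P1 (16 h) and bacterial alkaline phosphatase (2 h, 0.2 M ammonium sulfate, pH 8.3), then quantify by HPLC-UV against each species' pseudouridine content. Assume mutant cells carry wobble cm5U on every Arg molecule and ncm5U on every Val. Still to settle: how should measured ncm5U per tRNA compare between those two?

Your two tRNAs go through the same digest but carry different side chains, so any chemical conversion would not necessarily cancel. The step to examine is the phosphatase incubation, where 0.2 M ammonium sulfate at pH 8.3 supplies some tens of millimolar free ammonia. Could that turn the cm5U from Arg into ncm5U? At this pH, cm5U is an unactivated carboxylate, which will not appreciably form an amide in water at 37°C. The reverse reaction, hydrolysis of Val's primary amide, is also negligible under these mild conditions. The more susceptible group is the methyl ester of mcm5U in wild-type Arg, which could yield a little cm5U or ncm5U, but under your assumption the mutant has no such ester.

The other difference is the denominator. Each tRNA species has its own number of pseudouridines, so raw ncm5U-to-pseudouridine peak ratios are not directly comparable. Using each species' own content, as you plan, handles that, and the nucleosides' UV response factors convert the areas to molar amounts. Any remaining calibration error would rescale a real peak, but could not create one in Arg.

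In the mutant, you should therefore measure about one ncm5U per tRNA-Val(UAC) and essentially none per tRNA-Arg(UCU), which should instead give about one cm5U. Wild-type Val should also give about one ncm5U, while wild-type Arg should give mainly mcm5U. A substantial, correctly identified ncm5U peak from pure mutant Arg would challenge your assumption about what the cells contain, because this digest would not produce it from cm5U.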